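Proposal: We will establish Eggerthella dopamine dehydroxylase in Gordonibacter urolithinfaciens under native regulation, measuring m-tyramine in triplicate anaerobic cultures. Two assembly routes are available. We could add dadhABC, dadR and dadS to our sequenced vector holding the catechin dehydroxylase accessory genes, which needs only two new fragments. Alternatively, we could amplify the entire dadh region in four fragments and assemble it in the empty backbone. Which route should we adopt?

Review: The first route assumes that components with similar descriptions can stand in for each other, and that those with no clear description can be left out. Descriptions drawn from sequence similarity support neither assumption. Helpers from one family may serve different partners, and an uncharacterised gene may be indispensable.

Your stand-ins would be the catechin accessory genes, and they do not support the dopamine enzyme, probably because some of the maturation or electron-transfer proteins are specific to their own dehydroxylase. You would obtain a correctly assembled, inactive plasmid. Believing the accessory functions covered, you might then blame the host or the structural genes.

Please take the four-fragment route, and set its limits to include all the adjacent genes induced by dopamine. The starting construct should be dadhA–I plus dadR and dadS. Five accessory genes, dadhD–H, are each required in this host. Three encode a chaperone and two membrane ferredoxins, as one might guess, but the others encode a helicase-domain protein and a hypothetical protein. Meanwhile the predicted membrane anchor, dadhC, can be lost.

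Keep even that gene for now. Confirm m-tyramine formation from the full region by LC–MS/MS, and only then attempt any reduction, through single-gene deletions.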